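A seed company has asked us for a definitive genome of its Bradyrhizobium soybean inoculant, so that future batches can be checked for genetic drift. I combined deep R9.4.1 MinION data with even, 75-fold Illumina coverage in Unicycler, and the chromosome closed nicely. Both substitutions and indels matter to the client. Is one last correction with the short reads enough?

That could leave dozens of errors that later resemble drift, probably in repeated regions where short reads align poorly. First apply medaka once with your basecaller's model, then give the result four Illumina-based NextPolish rounds. Medaka can fix those regions but will temporarily raise the total, possibly to thousands. Its mistakes are largely wrong homopolymer lengths, which NextPolish readily corrects, so the finished genome should have severalfold fewer errors than your plan would leave. As Bradyrhizobium is untested, try both routes and consult both read sets at each final discrepancy before delivery.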